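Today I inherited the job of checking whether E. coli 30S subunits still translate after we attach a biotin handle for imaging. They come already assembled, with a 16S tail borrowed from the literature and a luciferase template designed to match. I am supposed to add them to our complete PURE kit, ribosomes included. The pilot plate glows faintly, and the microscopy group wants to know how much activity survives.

Whose light is that? The kit's ribosomes might read this Shine–Dalgarno (SD) sequence, making dead subunits look active. Labs see anything from no detectable leak to about a tenth of normal expression, so I need my own number. I'll run the kit alone and divide this reporter's output by a normal-SD reporter's.

If it leaks, I could complement both the standard strong SD and our anti-SD, with bS1 supplied. That may reach background, around 2%, which I'd verify. Our subunits can read whatever else they like, as long as the kit's ignore the luciferase message.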